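Dear student,

A molecule can be abundant and still go undetected if the part that we recognise is tucked away.

Think of huntingtin, a protein that forms clumps in cells. One antibody outlines a clump and leaves its middle dark, while another stains it throughout. The middle evidently contains protein, and the first antibody's site is probably less available there, for reasons still unknown.

Or think of proteins given a histidine tag so that a nickel column will catch them. Some, fused to positively charged peptides, slip through despite being soluble. The tag is possibly concealed, and a mild detergent improves recovery. In both examples, poor binding is a poor guide to amount.

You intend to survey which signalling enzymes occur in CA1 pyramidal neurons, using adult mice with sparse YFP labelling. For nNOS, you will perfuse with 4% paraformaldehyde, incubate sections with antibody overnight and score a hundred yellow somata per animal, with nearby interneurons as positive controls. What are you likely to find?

Your survey likewise equates no binding with no protein. The antibody's site corresponds to the tag, and fixation is probably what conceals it. Expect largely blank pyramidal cells, as misleading as those dark centres. You would strike nNOS off your list, reassured by a few bright interneurons that say nothing about whether weaker cells are detectable.

Here the remedy comes before any antibody or detergent. Pyramidal nNOS appears after light fixation, so lower the paraformaldehyde to 1% as well as keeping it brief, and skip the 4% perfusion. Timing still needs a pilot: immerse blocks for one, two or four hours at 4°C, and take the shortest that preserves morphology and YFP. Confirm in thin confocal planes that staining lies within the yellow cell, and look along its dendrites, since scoring somata alone gives only a lower bound.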